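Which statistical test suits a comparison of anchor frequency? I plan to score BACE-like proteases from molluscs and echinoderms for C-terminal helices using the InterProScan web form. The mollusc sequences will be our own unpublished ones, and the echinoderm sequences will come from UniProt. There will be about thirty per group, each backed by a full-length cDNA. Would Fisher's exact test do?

People will ask about missing C-termini, but your full-length cDNAs answer that.

Before picking a test, notice that your grouping coincides with whether a sequence is already on file. If a server gives filed inputs a ready-made, less complete report, it creates a group difference that no statistic can tell from a real one. Your echinoderms would seem short of anchors, possibly with a very convincing p-value.

Back around 2013, that web form could skip transmembrane predictions for exact UniProt matches, with no warning, and altering one residue recovered them. The ready-made reports probably excluded TMHMM over licensing. Your release may or may not share the fault.

So build the counts from direct TMHMM and SignalP runs on both groups' original sequences. Fisher's test ignores shared ancestry, which makes a phylogenetic comparison preferable, but whichever you use, enter "no anchor" only where you hold an actual prediction showing no helix after the catalytic domain.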